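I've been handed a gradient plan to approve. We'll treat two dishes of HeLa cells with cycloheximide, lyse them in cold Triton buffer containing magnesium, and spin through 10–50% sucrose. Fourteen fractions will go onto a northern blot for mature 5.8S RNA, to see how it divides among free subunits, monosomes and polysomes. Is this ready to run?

We're reading an association after a lengthy separation, and anything held by weak, reversible contacts can drift off during one. A small RNA can then look free however good the trace is. An Alu-derived RNA can behave that way, needing about 2% formaldehyde for 10 minutes at room temperature, with sonication afterwards, to stay with ribosomes.

But that requires a labile attachment, and is there one here? Mature 5.8S is built into the large subunit, base-paired to 28S rRNA and packed among ribosomal proteins. Releasing it takes denaturing conditions, which cold Triton and sucrose don't provide. Wherever a 60S subunit sediments, its 5.8S goes too, so the blot will report the distribution we want.

Fixation would only broaden the peaks and make the cells harder to open. I'll approve the native gradient as written.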